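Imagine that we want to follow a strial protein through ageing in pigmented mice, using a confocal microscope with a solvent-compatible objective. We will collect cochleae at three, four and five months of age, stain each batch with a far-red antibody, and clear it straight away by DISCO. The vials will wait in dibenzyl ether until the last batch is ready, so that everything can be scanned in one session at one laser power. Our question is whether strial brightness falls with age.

Now, put the storage times beside the ages. The youngest ears will wait about two months, and the oldest hardly at all. Beyond a week or two in dibenzyl ether, almost every cochlea prepared this way shows nonspecific fluorescence in the stria vascularis, chiefly in far-red and near-infrared, and it can be stronger than the true label. A confocal collects that light just as a light-sheet microscope does. Your young mice could look brightest, and you would report a decline with age that was never there. Matching the laser power gives you no protection.

What you must match is the time since clearing, and you must keep it short. Scan each batch within a week, with the same settings and with cochleae processed alongside it without primary antibody.

Could you use ethyl cinnamate instead? Signal and background can hold in it for several weeks, but two months is long enough that you would need to check with those controls first. For this design, give up the single session and book three, each within a week of clearing.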